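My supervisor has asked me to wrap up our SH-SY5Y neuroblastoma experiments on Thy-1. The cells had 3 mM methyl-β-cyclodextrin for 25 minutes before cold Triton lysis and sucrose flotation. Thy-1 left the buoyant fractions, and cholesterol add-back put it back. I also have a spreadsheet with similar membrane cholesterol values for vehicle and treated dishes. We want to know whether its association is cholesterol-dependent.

Add-back rescued cells that had no measured cholesterol deficit. Perhaps the bulk assay missed a plasma membrane loss. But treatment this mild can also displace proteins while phosphatidylcholine and sphingolipid shares sink, with added cholesterol possibly covering for them. Nothing I have tells me what was taken.

I'll hold the dose and repeat the gradients three times independently, with matching vehicle, treated, add-back and timed recovery dishes. Their detergent-free, postnuclear membranes get an hour at 100,000 × g, followed by protein and cholesterol assays and total Thy-1 and flotillin blots. Above all, I'll extract the lipids and quantify phosphatidylcholine and sphingolipids against standards on thin-layer plates, staying within the linear range. Each loss is 1 − treated/vehicle, on a per-protein basis.

Not every lab sees those lipids fall, so I must test this rather than assume it. Cholesterol overshoot, or other lipids staying low after rescue, would hint at compensation. For now I can report a cyclodextrin-sensitive shift that cholesterol loading reverses. Before claiming dependence, I'll see whether lowering cholesterol synthesis moves Thy-1 too.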